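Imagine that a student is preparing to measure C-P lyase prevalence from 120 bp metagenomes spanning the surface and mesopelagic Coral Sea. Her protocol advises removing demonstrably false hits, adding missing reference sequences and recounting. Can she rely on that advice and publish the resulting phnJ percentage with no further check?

No. Expected hits scale with carriers × gene length × copies per carrier. Thus hits ÷ length ÷ mean copies, divided by mean hits ÷ length for recA, atpD, tufA, gyrB and hsp70, estimates prevalence. Since phnI, phnJ and phnM share carriers, their estimates should coincide.

Yet short ocean reads can put phnJ tenfold above phnI, with opposing depth trends. Her cleanup is a sensible first attempt, but an unproven remedy. She should recount all three afterward, compare abundance, taxonomy and trends, and publish one percentage only where they agree, giving three unreconciled estimates elsewhere.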